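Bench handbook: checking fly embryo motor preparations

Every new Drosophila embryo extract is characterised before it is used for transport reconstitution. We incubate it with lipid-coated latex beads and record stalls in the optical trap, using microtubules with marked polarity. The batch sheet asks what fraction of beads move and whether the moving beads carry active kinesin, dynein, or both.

Test each bead in several orientations. Most of its surface is out of reach of the microtubule, so any number of one-way stalls from one placement can leave a motor undetected. Membrane diffusion cannot be relied on to reveal it.

1. Use one bead diameter for all batches, because size affects how often beads reverse unaided.
2. Hold a bead on a microtubule, give it about 45 seconds to become active, and note the direction of several stalls. This establishes what is engaged at present. A bead that already pulls both ways is finished.
3. Move the bead up, clear of both microtubule and coverslip, so that neither restrains it.
4. Turn the trap off briefly. This is the essential step, since tumbling lets a different patch face the track. Follow the bead by eye, because catching a neighbour could produce a false reversal.
5. Retrap it and record on the same microtubule, which keeps the polarity reference unchanged. Log this as one further trial, however many stalls it yields.
6. Repeat until it has stalled clearly in each direction, or until pⁿ + (1−p)ⁿ is below 0.05. This is the chance of missing a motor after n active placements, assuming independent placements and similar beads. Start with p equal to the plus-ward fraction of one-way first placements. You need six at p = 0.5 and fourteen at p = 0.2.
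7. Compare the fraction reversing at the first retest with 2p(1−p), the expectation if all beads carry both motors. Measure this for each batch, since the procedure rests on brain motors and simple membranes, and fly extracts may differ.
8. Cross-check with an inhibitor that leaves the opposing motor free, such as ciliobrevin for dynein. Tug any arrested beads with the trap. Kinesin tail peptide can apparently lock beads to the microtubule, and a stuck bead says nothing about whether dynein is present.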